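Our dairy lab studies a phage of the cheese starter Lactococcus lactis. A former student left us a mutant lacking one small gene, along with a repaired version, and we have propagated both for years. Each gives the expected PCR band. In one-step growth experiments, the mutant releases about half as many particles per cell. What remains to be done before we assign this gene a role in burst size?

Stocks like yours arise through plaque picking, which fixes chance variants, and propagation, which adds more. Two phages can therefore give the correct bands while differing at other sites that affect burst size.

Sequence the entire genomes from the lysates you measured, align both to one reference, and list every variant they do not share. Credit the deletion if it is the only difference. Otherwise, remake the pair from one clone, resequence and measure again. Meanwhile, describe the halved burst as a difference between stocks, with other mutations not excluded.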